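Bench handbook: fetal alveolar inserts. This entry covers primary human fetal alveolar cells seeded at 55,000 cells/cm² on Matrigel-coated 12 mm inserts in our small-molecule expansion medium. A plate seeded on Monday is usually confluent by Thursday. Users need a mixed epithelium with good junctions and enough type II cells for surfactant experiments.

Delay the airlift until day 14.

1. Keep both chambers filled, feeding every two to three days. Type II cells accumulate after confluence and do so better submerged, so lifting that first Thursday leaves fewer.
2. Remove the apical medium on day 14, because their share falls with longer submersion.
3. Allow 7–14 days in air to mature junctions and surfactant production.
4. Check each lot, since these timings rest on little evidence. Calculate 100 × HTII-280+ cells / total nuclei on submerged days 3, 7, 14, and 21, and lift future plates at the plateau.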